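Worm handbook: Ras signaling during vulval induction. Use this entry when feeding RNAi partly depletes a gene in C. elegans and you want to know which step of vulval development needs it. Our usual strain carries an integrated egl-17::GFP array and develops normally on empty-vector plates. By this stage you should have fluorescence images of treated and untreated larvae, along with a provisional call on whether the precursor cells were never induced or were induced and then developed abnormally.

1. Grow worms with and without the array on both RNAi and empty vector, using related strains at one temperature. Healthy worms can tolerate a transgene that pushes depleted worms past a threshold, so normal empty-vector plates cannot clear the array.
2. Count induced precursors in all four groups by Nomarski optics, because the score must not depend on GFP.
3. Compare the RNAi effect between strains. If it differs, treat the array chromosome as a modifier, even if fluorescence looks normal. Extra promoter copies, the insertion site or linked variants could be responsible. How often this happens is unknown.
4. Make the developmental call in array-free worms, since enhancement can make a process that starts and falters appear never to start.
5. Measure signaling in those worms too, for example by detecting endogenous egl-17 transcripts, so that signal and phenotype describe the same genotype.
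6. Confirm specificity with a nonoverlapping RNAi clone and an RNAi-resistant rescue.
7. Resume using GFP under these conditions if both strains are equally affected and could still get worse. Two completely vulvaless groups would conceal enhancement.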